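A species distribution model is meant to tell us where an organism can live. It often uses land cover scores merged from several maps. Where those maps disagree, the score gets spread thinly across classes, so a plant recorded in badly mapped country can seem to shun nearly every habitat.

Evolutionary biologists measure repeatability by dividing the mutated genes that two populations share by all their mutated genes. Fleeting mutations in just one population swell only the denominator, so a treatment with many of them looks less repeatable. In both fields, something incidental moves the number, and we credit biology.

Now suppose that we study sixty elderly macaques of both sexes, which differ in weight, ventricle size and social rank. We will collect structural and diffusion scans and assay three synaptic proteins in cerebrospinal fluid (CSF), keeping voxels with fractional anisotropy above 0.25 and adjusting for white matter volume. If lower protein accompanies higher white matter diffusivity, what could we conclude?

Ask what else, differing between animals, could feed these numbers, because whichever animals have most of it will be singled out. Our counterpart of map disagreement and fleeting mutations is ventricle size, and it may act twice. Extra fluid may dilute the proteins, while fast-diffusing CSF in border voxels raises diffusivity. That would imitate a link between failing synapses and damaged tracts.

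In older people, this association can survive both our safeguards yet weaken once ventricles are considered. In macaques it is a suspicion to test. Regress ventricular volume on intracranial volume, add the standardised residual to the model, and compare coefficients separately for each protein. If a coefficient holds, report an association independent of ventricular size. If it shrinks substantially, remember that ventricles, unlike mapping errors, also reflect real degeneration, and conclude only that the association cannot be separated from their enlargement.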